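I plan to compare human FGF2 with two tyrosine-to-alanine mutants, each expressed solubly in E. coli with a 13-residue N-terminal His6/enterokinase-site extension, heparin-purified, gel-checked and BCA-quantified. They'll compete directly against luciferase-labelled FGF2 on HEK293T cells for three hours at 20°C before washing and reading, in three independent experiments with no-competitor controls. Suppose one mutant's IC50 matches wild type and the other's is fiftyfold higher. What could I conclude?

The tag sits on FGF2's flexible N-terminus, outside the folded core that makes the main binding contacts, and soluble expression and heparin binding both suggest proper folding. All three proteins also carry it, so any modest penalty should cancel in the comparison. It is not a credible source of a fiftyfold difference between them.

You could conclude that one substitution weakens apparent binding to FGF2's sites on these cells about fiftyfold, roughly 2.3 kcal/mol if near equilibrium. That tyrosine is important for binding, through direct contact or by supporting the local structure. The other tyrosine can be replaced by alanine with no detectable loss of binding in this assay.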